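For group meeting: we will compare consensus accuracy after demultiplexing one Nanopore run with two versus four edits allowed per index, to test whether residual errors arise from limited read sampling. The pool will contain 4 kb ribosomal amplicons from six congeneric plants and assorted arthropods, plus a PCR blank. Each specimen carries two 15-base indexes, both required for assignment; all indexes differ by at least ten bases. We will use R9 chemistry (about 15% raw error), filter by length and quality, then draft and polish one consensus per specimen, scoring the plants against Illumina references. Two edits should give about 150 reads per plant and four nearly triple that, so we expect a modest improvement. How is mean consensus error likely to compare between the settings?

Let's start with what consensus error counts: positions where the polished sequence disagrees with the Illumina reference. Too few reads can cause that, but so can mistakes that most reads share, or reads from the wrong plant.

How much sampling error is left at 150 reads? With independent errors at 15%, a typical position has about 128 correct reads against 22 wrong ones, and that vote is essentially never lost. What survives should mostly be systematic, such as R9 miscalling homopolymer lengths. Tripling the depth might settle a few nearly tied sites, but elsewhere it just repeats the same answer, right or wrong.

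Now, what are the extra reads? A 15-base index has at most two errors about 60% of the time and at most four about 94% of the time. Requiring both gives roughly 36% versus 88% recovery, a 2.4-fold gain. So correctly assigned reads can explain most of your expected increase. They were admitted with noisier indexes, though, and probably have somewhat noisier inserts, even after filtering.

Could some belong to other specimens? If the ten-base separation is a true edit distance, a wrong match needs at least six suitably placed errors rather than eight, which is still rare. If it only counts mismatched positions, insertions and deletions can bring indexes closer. And if specimens share an index, one false match is enough to move a read. A tolerant search may even find that match in flanking sequence, where the designed spacing means nothing. So I need to know whether a consensus survives the strays that get in. Congeneric reads would pass your filters and align well, and any foreign read used in the draft could introduce a whole stretch of wrong sequence. With almost no sampling error left to remove, there is little to gain and potentially a lot to lose.

That is as far as reasoning takes me, since it can't give the size of the leak or its effect. There is experimental evidence, though not much of it, that R9 reads sorted this loosely on 15-base indexes tend to come out taxonomically mixed, and that their consensuses can average around ten times the error of strictly sorted ones. Foreign reads are the likely explanation, and some plants may escape.

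At group meeting, I would predict high accuracy at two edits and markedly worse accuracy at four. Count reads assigned to index pairs you never used, because a jump in their share at four would expose the leak. Then assess depth with repeated draws of 30, 60 and 100 reads from the strict set, sequencing more if accuracy has not levelled off.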